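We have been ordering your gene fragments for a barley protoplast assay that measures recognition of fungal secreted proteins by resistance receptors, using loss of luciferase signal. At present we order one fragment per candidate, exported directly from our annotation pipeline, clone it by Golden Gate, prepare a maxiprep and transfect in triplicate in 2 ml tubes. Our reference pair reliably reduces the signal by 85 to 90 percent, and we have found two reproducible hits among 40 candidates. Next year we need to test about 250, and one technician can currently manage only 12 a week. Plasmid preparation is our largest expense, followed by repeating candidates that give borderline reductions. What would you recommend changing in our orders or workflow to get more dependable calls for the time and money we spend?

I would shrink the assay first, because using less DNA cuts your largest cost and makes replication affordable.

1. Move to 96-well plates with multichannel pipetting. Try a fifth to a tenth of your present cells and DNA, checking that the reference pair and both hits still perform.
2. Replace candidate maxipreps with transfection-grade, low-endotoxin minipreps or midipreps after a side-by-side comparison. Keep large batches for the reporter and receptor.
3. Review exports before ordering. Check gene models against transcripts and eliminate internal Golden Gate sites. Order complete coding sequences, then remove signal peptides by PCR, adding a start codon. Either retaining the peptide or cutting too far can hide a hit, though how often is unclear. Where two predictors disagree or the peptide exceeds about 30 residues, also test full length and a shorter deletion of 20 to 26 residues. Try these for promising negatives and borderlines too.
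4. Prioritise candidates expressed during infection, and order in plates with standard overhangs.
5. Screen in triplicate on two protoplast batches, with the reference pair and an unrecognised effector on every plate. Separate days reveal variation that extra tubes miss.
6. Fix a retest threshold from your negative controls, then confirm hits with fresh DNA, with and without receptor, to exclude toxicity.

At 24 constructs a week, the screen would take about 11 weeks, plus time for extra versions. If plates prove noisy, try half-scale tubes. Pools of three or four also suit your hit rate, provided both known hits survive that dilution.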